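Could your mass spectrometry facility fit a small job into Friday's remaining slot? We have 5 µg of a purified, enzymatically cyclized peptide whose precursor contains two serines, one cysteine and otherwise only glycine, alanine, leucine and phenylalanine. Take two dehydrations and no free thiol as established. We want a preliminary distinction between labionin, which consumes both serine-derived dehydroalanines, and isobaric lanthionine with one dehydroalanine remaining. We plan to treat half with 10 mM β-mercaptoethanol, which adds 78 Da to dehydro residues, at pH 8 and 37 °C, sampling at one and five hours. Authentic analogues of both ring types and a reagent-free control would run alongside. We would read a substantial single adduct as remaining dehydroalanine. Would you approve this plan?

Your readout depends on whether a single 78 Da addition can arise only from a dehydroalanine that was there at the start, so I first considered what else could react. Glycine, alanine, leucine and phenylalanine offer no suitable side chains, and both serines are accounted for by the dehydrations. A mixed disulfide would require a free thiol, which you have excluded, and would add 76 Da anyway. A noncovalent mercaptoethanol cluster is unlikely to survive ordinary desalting and ionization in substantial amounts.

A more serious possibility is that the treatment creates its own target. Thioether bridges can open by elimination in base, regenerating a dehydroalanine for the reagent to trap, which would make labionin look like lanthionine. From general chemistry I would expect that to be slow at pH 8 and 37 °C. More usefully, your authentic labionin analogue faces the same conditions and should reveal it, while the two time points help separate prompt addition from gradual ring opening.

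The opposite error would be a real dehydroalanine reacting too slowly to show. Your lanthionine analogue tests whether the reagent and timing suffice. Your peptide could be more hindered than the analogue, so a negative result would be somewhat weaker evidence than a positive one, but that is acceptable for a preliminary assignment. The reagent-free control covers changes caused by incubation alone.

Material should not be limiting either. Assuming a mass of one to two kilodaltons, half your sample is roughly one to two nanomoles, ample for both measurements, and the rest remains available for the untreated comparison and later structural work.

I am fairly confident that this will give the distinction you want. With the analogues behaving as expected, a substantial single adduct supports lanthionine with a remaining dehydroalanine, and an unchanged mass favours labionin. Yes, I would approve the plan for Friday as written.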